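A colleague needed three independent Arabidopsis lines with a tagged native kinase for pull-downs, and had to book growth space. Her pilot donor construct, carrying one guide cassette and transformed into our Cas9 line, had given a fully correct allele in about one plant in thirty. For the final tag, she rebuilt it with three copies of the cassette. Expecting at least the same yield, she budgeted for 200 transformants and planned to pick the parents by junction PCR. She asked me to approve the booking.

The usual plan treats extra cassettes as harmless and carries the pilot rate forward. But when one guide already works well, further copies may add no cutting and can reduce precise knock-ins severalfold. Junction PCR can stay just as positive, so she could fill her shelves with unusable parents.

I recommended returning to one cassette. She should accept a parent only when primers outside both homology arms amplify the correct full-length allele, confirmed by sequencing.

The booking then follows from the precise rate, p. About 3/p transformants give a 95% chance of one event, and about 6.3/p give the same chance of three. At one in thirty, that is about 190 plants, so her space suits the single cassette if the pilot rate holds. A fivefold drop would require nearly a thousand.

The evidence for this penalty covers few loci, and labs disagree. Since she has built the triple construct, she can check by growing an additional batch alongside and comparing indel frequencies and precise counts. The pull-down schedule should rest on the single cassette.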